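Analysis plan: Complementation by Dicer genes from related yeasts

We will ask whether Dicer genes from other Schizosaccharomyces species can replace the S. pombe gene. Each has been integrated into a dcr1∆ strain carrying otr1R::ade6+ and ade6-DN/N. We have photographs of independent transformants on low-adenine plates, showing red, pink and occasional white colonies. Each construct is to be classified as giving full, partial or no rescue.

The customary scale would score white as no rescue and pink as partial rescue. That could credit inactive constructs with function. Although canonical silencing mutants approach white with ade6-m210, both dcr1∆ and clr4∆ remain pink with ade6-DN/N. We will therefore replate beside wild-type, empty-vector dcr1∆ and clr4∆ controls sharing our allele, verifying their shades because laboratories report differing results. Pink matching the mutant controls will provisionally mean no rescue, darker shades partial rescue, and wild-type red full rescue. Whites will be set aside for reporter RT-qPCR, since chaperone defects, transcription defects or pigment-gene silencing can produce them.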